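The bacterial promoter J23101 is supposed to drive constant expression, so other promoters are rated as multiples of it. Yet the regulator LuxR, together with its inducer, can repress it by an unknown route while the cells grow normally. A promoter measured against this weakened standard appears stronger than it is.

In general, a normalised value inherits, in reverse, whatever the treatment does to the standard. Consider a case from insect cell biology.

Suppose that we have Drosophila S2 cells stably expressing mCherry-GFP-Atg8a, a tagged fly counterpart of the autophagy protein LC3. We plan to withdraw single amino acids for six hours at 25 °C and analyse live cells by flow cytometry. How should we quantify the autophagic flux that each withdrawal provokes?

GFP, which goes dark in acidic lysosomes, corresponds to the test promoter. The acid-tolerant mCherry is the natural standard, but it travels to the same destination and is eventually degraded. Because signal and standard would fall together, the error here would be cancellation, and an effective withdrawal could appear to do nothing. Human cells can lose nearly as much red as green in six hours, although findings are mixed. In fly cells this remains a suspicion, to be tested by plotting each channel over a starvation time course.

The bacterial standard can be grown without inducer, but mCherry cannot be kept from a treatment that its own molecule receives. Instead, treat each colour as an outcome. Expose cells expressing mCherry-GFP without Atg8a to the same media. In each line and channel, calculate F as deprived intensity over same-plate fed intensity, then R = F(reporter)/F(control). Report 1 − R(GFP) for autolysosome formation alongside 1 − R(mCherry) for degradation.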